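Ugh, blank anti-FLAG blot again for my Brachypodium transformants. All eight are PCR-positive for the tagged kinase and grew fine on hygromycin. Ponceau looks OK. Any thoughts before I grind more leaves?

My first suspect is too little kinase to see in crude leaf extract, but check the detection before grinding more. Ponceau only shows loading and transfer, so run a known FLAG protein beside your leftover samples. If that's blank too, replace the antibodies or substrate.

Meanwhile, do RT-qPCR on all eight, with DNase treatment and a no-RT control, since PCR and hygromycin resistance don't show that your gene is expressed. Recheck that the tag is in frame, with no intervening stop codon, and wouldn't be removed with a signal peptide.

If there's transcript, take the best two or three lines and use young tissue, or wherever the promoter is strongest. Grind about 50 mg frozen, add 200 microlitres of SDS sample buffer directly, and heat at 70°C for ten minutes. This limits proteolysis and recovers membrane proteins, which mild buffers can leave in the pellet and boiling can aggregate. If that's still blank, enrich from about a gram with anti-FLAG beads, using detergent and protease inhibitors, with wild type alongside. A band appearing only after a few hours in 50 micromolar MG132 would suggest rapid turnover.

Little or no transcript in all eight would send me back to the promoter. Try maize ubiquitin if you used 35S, or an inducible system if it was already strong, as regeneration may have selected against kinase expression.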